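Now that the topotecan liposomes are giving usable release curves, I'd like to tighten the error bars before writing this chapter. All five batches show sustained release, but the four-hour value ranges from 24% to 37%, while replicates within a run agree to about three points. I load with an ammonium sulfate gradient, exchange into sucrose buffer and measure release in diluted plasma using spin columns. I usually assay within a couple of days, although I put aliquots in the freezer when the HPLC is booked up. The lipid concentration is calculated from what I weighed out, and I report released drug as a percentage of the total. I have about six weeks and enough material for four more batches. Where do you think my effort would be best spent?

I'd look at the freezing first. Your replicates are tight, so the spread comes from batches or assay days, and only some samples get frozen. Sucrose outside the liposomes doesn't fully protect them, and freeze-thaw can leak drug and weaken the gradient that retains topotecan. Mark which existing results came from frozen aliquots, then split your next batch and assay refrigerated and frozen portions together. When the HPLC is busy, refrigerate the liposomes, or run the release on schedule and freeze the separated, extracted fractions after checking that they keep. If those fractions are all you've been freezing, this suspect largely drops out.

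Next comes the plasma. Its pH rises as it loses carbon dioxide, and its ammonia content rises with storage, both of which can change topotecan release. Use single-use aliquots of one pool, add about 20 mM HEPES, and check for pH 7.4 at 37°C. Acidify HPLC samples after separation so that you measure lactone and carboxylate together.

Third, measure the lipid with a Stewart or phosphate assay. Losses during extrusion and buffer exchange vary, so your true drug-to-lipid ratio probably does too, and that can affect retention. Measure before loading and adjust the drug to match. Also measure free and total drug at time zero in every run, and report release as a percentage of what was initially encapsulated. You may be able to correct your existing curves this way.

Spend week one on the freezing comparison and column recovery checks, using that first batch. In weeks two to four, make the other three identically and assay them at a fixed age, including a refrigerated reference in every run. If the reference moves with the other samples, the variation is in the assay. That leaves two weeks for repeats and writing. Any remaining batch spread is a legitimate result, so show individual batches with their mean and SD, and report the original five separately.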